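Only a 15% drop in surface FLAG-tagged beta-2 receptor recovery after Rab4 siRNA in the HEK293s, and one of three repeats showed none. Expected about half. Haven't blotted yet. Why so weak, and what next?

Incomplete or variable knockdown is the likeliest reason, especially with one repeat showing nothing, so blot before running more recycling assays. Use leftover cells or lysate from those repeats if you have any, and aim for at least 80% depletion. For now, 15% across three variable runs may not differ from zero.

If depletion is poor, transfect low-passage cells at 30 to 50% confluence with 10 to 25 nM siRNA and assay at 72 hours, adding a second transfection if needed. Check what the siRNA targets too, because Rab4B can cover for Rab4A and your antibody may see only one. Measure both by qPCR and deplete them together. If the receptor is transiently transfected, a stable line with modest expression will be more consistent and less likely to saturate sorting.

If depletion is good, timing is my next suspect. Rab4 supports fast recycling, so knockdown can slow recovery while slower routes catch up by 30 to 60 minutes. Internalise with 10 µM isoproterenol for 20 to 30 minutes, wash, and sample at 0, 5, 10, 20 and 60 minutes with 10 µM alprenolol present to stop further internalisation. An early gap that later closes is a real rate defect.

The calculation can also shrink the effect. Express recovery as the fraction of internalised receptor that returns, subtracting the surface signal left after agonist. Otherwise, receptors that never left dilute the difference. If only a small fraction internalises, the result will be noisy regardless. HEK293 cells also lift during washes, so use polylysine-coated plates or read by flow.

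I'd put the blot and time course into one experiment, with SNX27 or VPS35 siRNA as a positive control. If that clearly impairs recycling while good depletion of both Rab4 isoforms doesn't, try dominant-negative Rab4 S22N as an independent test. Should that also do little, Rab4 probably makes only a modest contribution in your cells.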